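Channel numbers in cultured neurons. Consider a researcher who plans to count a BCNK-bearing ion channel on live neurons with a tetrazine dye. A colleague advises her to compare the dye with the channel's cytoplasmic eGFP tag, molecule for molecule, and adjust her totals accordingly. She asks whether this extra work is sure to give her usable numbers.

Uncorrected counts miss every unlabeled copy. At one IL-4 receptor site on HEK293T cells, labeling slows within two minutes and reaches only about a fifth by five. Laboratories disagree, so neurons need checking.

Yes, the comparison reproducibly measures labeling, though it has not been tested directly against calculated yields. She should stain on ice at 1.6 µM for 2, 5 and 30 minutes, then divide membrane signals by molecular brightnesses from fluorescence correlation spectroscopy, using BCNK-reacted dye. The labeled fraction is 0.8 × dye ÷ eGFP. After verifying that a saturating, fully labeled 1:1 ligand reads 100% on BCNK-free channels, she should divide her counts by that fraction.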